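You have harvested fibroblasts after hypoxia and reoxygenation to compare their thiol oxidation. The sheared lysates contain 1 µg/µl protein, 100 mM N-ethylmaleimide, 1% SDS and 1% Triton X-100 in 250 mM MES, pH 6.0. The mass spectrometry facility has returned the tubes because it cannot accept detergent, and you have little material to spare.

The customary fix is to neutralize before SP3 bead cleanup, but that needlessly gives up the acidity protecting your thiols. Charge repulsion and native solubility exaggerate the risk, and binding losses at pH 6.0 are normally a tenth or less.

Add 2 mg of carboxylate magnetic beads in 40 µl directly to 200 µl of lysate, followed by 400 µl of absolute ethanol. Mix for five minutes after each addition. Separate, then wash twice with 80% ethanol. For reassurance, compare equal proportions of supernatant and input on a gel.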